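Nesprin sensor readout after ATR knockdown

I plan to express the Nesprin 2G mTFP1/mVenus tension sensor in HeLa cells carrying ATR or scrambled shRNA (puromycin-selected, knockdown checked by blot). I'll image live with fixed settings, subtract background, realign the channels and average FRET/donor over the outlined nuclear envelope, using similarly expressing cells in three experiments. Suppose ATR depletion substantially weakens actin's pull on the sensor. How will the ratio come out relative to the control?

Your sensor has mTFP1 and mVenus on either side of an elastic linker, between nesprin's actin-binding end and its anchor in the outer nuclear membrane. Actin's pull stretches the linker and lowers energy transfer. When that pull weakens, the fluorophores move closer, so sensitised Venus emission rises while donor emission falls. Both changes push FRET/donor upwards.

One possible concern is that your FRET channel also contains donor bleed-through and directly excited Venus, which background subtraction won't remove. However, the two fluorophores are on the same molecule and your settings are fixed, so these contributions behave similarly in both groups. They shrink the fractional change without reversing it. Transfer between neighbouring sensors could add a density-dependent signal, but comparing similarly expressing cells limits that. Match them on directly excited Venus if you can, since donor brightness itself depends on FRET.

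ATR depletion can also deform nuclei, so your outline might include envelope folds or some unloaded sensor in the adjoining endoplasmic reticulum. Folds increase both channels together and largely cancel in the ratio, while a similar unloaded pool in both groups just dilutes the difference. To hide a substantial loss of tension, you would need a large, opposing change in where the sensor sits, and nothing you describe points to that.

You should therefore see a higher FRET/donor ratio at the nuclear envelope in ATR-depleted cells than in the scrambled control. The increase may be modest even for a substantial relaxation, because the sensor responds over only a few piconewtons and not every copy is under load. The ratio should move towards that of a headless sensor lacking the actin-binding domain, which would be a useful reference for the fully relaxed value.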